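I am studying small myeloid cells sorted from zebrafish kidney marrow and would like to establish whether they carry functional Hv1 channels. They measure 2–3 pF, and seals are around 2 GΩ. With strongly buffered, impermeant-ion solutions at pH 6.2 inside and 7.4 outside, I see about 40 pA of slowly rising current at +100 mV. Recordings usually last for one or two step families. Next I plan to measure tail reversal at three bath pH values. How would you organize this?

Base the identification on pH-dependent gating and inhibition. With tails this small, residual leak shifts apparent reversal toward zero, so a real proton current could fail your test.

Hold at −80 mV and apply a two-second ramp from −60 to +150 mV every 10–15 seconds, which keeps strong depolarization brief. For each sweep, fit I = aV + b between −60 and −30 mV and subtract that line everywhere. Your seal alone passes about 70 pA at +145 mV, where you should read the corrected current, averaging three stable sweeps.

Change the bath to pH 6.4, 6.2 and 5.7, then return to 7.4. Look for reversible shrinkage and a threshold rising roughly 40 mV per unit. Apply 200 µM ClGBI last, since it washes out slowly. Block alone does not prove identity. Keep stable cells with signal clearly above subtraction error and a reversible pH response.

These settings come from mouse cells, so check that your fitting segment is linear and below threshold. Check ClGBI sensitivity and reversal in cells transfected with zebrafish Hv1, as indirect support.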